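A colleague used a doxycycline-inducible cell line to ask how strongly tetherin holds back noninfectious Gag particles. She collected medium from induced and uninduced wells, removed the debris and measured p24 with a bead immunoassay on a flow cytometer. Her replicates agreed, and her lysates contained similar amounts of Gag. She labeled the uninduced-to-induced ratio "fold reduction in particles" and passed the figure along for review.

Supernatant p24 includes free protein, which can make up most of the signal once particles are tethered. Neither tight replicates nor matched lysates exclude this. Her ratio is therefore a probable minimum: five- to eightfold in medium can mean around twenty- to fortyfold in particles. Because the gap is not seen in every lab, she should test for it. She should pellet equal volumes at 23,000 g for three hours, verify that pellet plus supernatant accounts for the starting antigen, and plot the uninduced-to-induced pellet ratio, adjusted for cellular Gag.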